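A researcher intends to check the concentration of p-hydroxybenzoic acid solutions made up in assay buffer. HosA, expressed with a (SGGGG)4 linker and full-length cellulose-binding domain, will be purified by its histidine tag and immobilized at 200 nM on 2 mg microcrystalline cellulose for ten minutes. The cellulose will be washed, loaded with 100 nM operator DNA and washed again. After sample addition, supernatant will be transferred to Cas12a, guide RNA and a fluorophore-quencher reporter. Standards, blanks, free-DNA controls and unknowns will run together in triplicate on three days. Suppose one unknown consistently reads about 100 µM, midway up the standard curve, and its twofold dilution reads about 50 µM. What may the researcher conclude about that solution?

The obvious reading is that the solution contains about 100 µM p-hydroxybenzoic acid. The ligand releases operator DNA from HosA, that DNA activates Cas12a, and the resulting fluorescence is converted to concentration using the standards.

This could be undone if the cellulose-binding domain prevented HosA from holding DNA or releasing it in response to ligand. The long, flexible linker makes serious obstruction less likely, but the stronger evidence is the standard curve itself. A sensor unable to bind or release DNA would not give a graded response. Partial hindrance might shift or compress the curve, but standards and unknowns meet the same fusion protein in the same buffer, so calibration already includes that effect. The unknown also lies midway up the curve, and its twofold dilution reads half as much, as expected for a valid measurement.

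The straightforward reading therefore holds. The researcher may report approximately 100 µM p-hydroxybenzoic acid in the undiluted solution, with precision estimated from the three days' results.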